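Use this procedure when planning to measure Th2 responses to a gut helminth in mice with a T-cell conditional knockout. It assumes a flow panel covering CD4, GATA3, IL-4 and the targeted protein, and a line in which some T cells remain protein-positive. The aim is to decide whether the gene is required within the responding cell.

1. Infect separate control mice alongside the mutants, ideally with Cre but no floxed allele. They show what a normal response looks like.

2. Compare the mutants' protein-positive cells, or escapers, with control CD4+ cells. With Bcl11b, dLck-iCre and H. polygyrus bakeri, mesenteric node escapers are impaired much like deleted cells. Other combinations may or may not behave this way, so check each.

3. Accept escapers as controls if they respond normally. If they share the deleted cells' defect, record the question as unresolved, because Bcl11b gives that pattern despite being intrinsically required.

4. Resolve it by placing both genotypes in one environment. Give lethally irradiated CD45.1 hosts equal amounts of CD45.1/CD45.2 Cre-negative floxed and CD45.2 mutant marrow. Allow a minimum of eight weeks for reconstitution, then infect.

5. Distinguish the donors by CD45 and exclude surviving host cells, which would blur the comparison.

6. Determine the GATA3+ IL-4+ frequency among each donor's CD4+ T cells. Where mutant cells fall behind responding controls in the same mouse, report an intrinsic defect.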